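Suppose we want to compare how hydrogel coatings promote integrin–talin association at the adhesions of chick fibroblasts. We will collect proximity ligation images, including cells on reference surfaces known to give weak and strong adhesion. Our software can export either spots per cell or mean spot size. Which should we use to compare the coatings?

Unresolved signals count as one. Total spot area equals count times mean area, so added signal can raise count, size or simply brightness. Neither option is therefore guaranteed to respond.

Enlargement without detectably more spots can occur for STIM1–Orai1 in cultured cells, though evidence is thin and labs disagree, with some finding higher counts. At adhesions, it is a risk to check.

Measure count, area and intensity on both reference surfaces, alongside single-antibody controls. Report all three, and choose beforehand whichever separates the references most reproducibly to compare the coatings.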